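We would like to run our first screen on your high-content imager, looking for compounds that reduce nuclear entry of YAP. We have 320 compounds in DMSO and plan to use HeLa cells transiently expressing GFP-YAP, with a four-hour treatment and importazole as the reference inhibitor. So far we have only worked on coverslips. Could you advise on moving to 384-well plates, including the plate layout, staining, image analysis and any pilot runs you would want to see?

I would first switch to staining endogenous YAP, because transient expression varies widely and can overwhelm normal regulation. If you need GFP, use a stable line sorted for low expression.

Start with a density pilot in black, optical-bottom plates, seeding 500 to 3,000 cells per well in 40 µl the day before. Choose a subconfluent density with clearly nuclear YAP. Next, test DMSO tolerance and importazole at roughly 10 to 50 µM. Its effect on YAP may be modest, so include latrunculin B or dasatinib as a stronger control. Before screening, I would want control plates from two days giving Z′ around 0.5 or better.

Your compounds fit in columns 3 to 22, leaving 64 wells for interleaved DMSO and positive controls. Run three independent plates at 10 µM with matched DMSO, ideally 0.1%. Resting freshly seeded plates at room temperature for 30 minutes reduces edge effects.

Fix in 4% PFA for 15 minutes, permeabilise with 0.1% Triton, block, and stain for YAP with Hoechst and a whole-cell dye. Image at 20x, aiming for 300 cells per well, and calculate the median background-corrected ratio of nucleus to cytoplasmic ring. If you keep transient GFP-YAP, check whole-cell GFP in the pilot too, since importazole lowers the levels of some transfected proteins, though not all, and dim cells could drop out of the analysis.

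Flag cell loss, rounding and compound fluorescence, then retest hits as dose responses, with an unrelated NLS reporter to identify general import inhibitors.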